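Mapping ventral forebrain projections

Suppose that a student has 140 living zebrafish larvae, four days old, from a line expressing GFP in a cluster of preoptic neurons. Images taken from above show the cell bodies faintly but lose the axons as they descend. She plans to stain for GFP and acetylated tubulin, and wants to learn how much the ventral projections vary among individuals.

The telling detail is the number of animals. Removing eyes and jaws by hand after paraformaldehyde fixation would take nearly twelve hours. She should instead anesthetize the larvae and fix them overnight at 4°C in 2% trichloroacetic acid in PBST (phosphate-buffered saline with 1% Triton X-100). After washing, she rocks them in 1 mg/mL collagenase in phosphate-buffered saline for 10–20 minutes, rinsing with PBST once they start disintegrating. Gentle swirling then releases whole brains. Both her stains work afterward, although some other antigens and bright-field detail suffer. Yield is unmeasured, so she should try a few larvae first.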